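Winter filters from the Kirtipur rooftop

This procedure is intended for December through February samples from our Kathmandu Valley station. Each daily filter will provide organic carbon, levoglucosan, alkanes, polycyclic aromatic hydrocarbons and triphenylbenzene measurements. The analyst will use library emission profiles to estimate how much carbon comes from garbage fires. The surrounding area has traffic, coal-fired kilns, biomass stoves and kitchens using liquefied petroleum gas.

1. Include gas when fitting profiles to the markers. In winter models for this valley, excluding it lifts garbage carbon by around half, although gas receives only a percent or two of organic carbon. The garbage tracer triphenylbenzene does not hold the estimate steady.

2. Use a natural gas profile for liquefied petroleum gas. It is a workable substitute, though the match is unverified.

3. Copy the run and delete only gas, so that any difference has a single origin.

4. Compare all source contributions against their model uncertainties, because fit statistics barely respond. Expect coal to rise and unassigned carbon to shrink without gas. A smaller remainder does not prove a better model.

5. Restore gas and exchange garbage and biomass profiles individually. A more smoldering garbage profile raises garbage about as much as deleting gas, and biomass estimates can move severalfold with their profile.

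6. Report the base run and the profile range. Add the run without gas whenever it differs beyond uncertainty, since this procedure cannot rank their accuracy.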